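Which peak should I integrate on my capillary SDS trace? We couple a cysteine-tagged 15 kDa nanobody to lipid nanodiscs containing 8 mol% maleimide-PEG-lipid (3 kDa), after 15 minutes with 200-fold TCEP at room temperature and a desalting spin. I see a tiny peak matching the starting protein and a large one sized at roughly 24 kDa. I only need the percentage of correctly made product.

Your intended product should lie near 18 kDa. The 9 kDa gain, divided by 3 kDa per lipid, suggests three attachments, probably because TCEP also cleaved the buried disulfide. Integrating that peak would count the wrong species. Try a 5-minute reduction, or 15 minutes on ice, with immediate desalting, and swap half your maleimide-lipid for methoxy-PEG-lipid. If a lighter conjugate replaces the heavy one, report its share of total protein. Capillary sizing of PEG conjugates is approximate and nanodiscs may need different settings, so confirm the assignment by mass spectrometry.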